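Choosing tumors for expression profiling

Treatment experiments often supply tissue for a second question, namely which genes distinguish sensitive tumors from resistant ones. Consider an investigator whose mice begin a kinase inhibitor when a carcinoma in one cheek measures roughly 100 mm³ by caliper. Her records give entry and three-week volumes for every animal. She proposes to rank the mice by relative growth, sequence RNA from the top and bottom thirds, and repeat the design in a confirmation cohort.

An early caliper measurement of a mouse cheek consists largely of normal tissue. The tumor grows within muscle, and a reading of 100 mm³ is compatible with almost no tumor at all. An apparently sensitive animal may thus have had little to treat, while an apparently resistant one simply started with more. Sequencing these extremes could identify genes associated with engraftment and credit them to drug response.

Careful technique cannot repair the ranking, since a second, blinded reading encloses the same muscle. Calipers also tend to understate cheek tumors beyond roughly 200 mm³, which compresses relative growth further.

The confirmation cohort should therefore be imaged before allocation and again before harvest. Cone-beam CT needs no contrast agent for this purpose, and with 0.2 mm voxels and five mice per scan it takes about as long as calipers.

Tumor borders are hard to trace consistently, so segmentation should be automatic. Threshold the teeth and bones as landmarks, straighten the head, and align it with its own reflection. Subtract the tissue of the unaffected side, filter the resulting map of excess thickness, and total its volume, allowing for voxels resized during alignment. This works only for tumors confined to one side.

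Next, review the overlays and estimate repeatability by repositioning and rescanning some animals. Find each instrument's detection floor through blind measurements of tumor-free cheeks. Set a new entry size above the CT floor, remembering that 100 mm³ may arrive considerably later on CT, and randomize within blocks of similar imaged volume. Rank mice by final CT volume divided by initial CT volume, using baselines comfortably larger than rescan error.

A laboratory without a scanner should randomize on a preset day, conceal treatment and earlier values from the measurer, and compare arms by later absolute size. That untested alternative gives up ranking by relative growth.

These biases have been characterized in few settings, and CT's repeatability does not prove its accuracy. Apply no correction factor, and chart the gap between instruments against size over the whole experiment.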